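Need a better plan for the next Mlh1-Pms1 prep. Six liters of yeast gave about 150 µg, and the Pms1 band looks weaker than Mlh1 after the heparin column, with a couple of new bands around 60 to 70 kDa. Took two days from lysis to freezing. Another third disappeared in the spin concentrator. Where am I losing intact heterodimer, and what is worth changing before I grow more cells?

You're most likely losing Pms1 to proteolysis of its flexible linker, then losing more protein on the concentrator membrane. First, blot your saved fractions for Pms1 or its tag to see where the fragments appear. Weak Pms1 from the start would instead suggest excess Mlh1, which tagging Pms1 lets you remove.

Aim to finish in one day at 4°C, with fresh PMSF, leupeptin, pepstatin, benzamidine and, where columns allow, EDTA. If clipping is already present in the lysate, use a pep4 prb1 strain.

Skip the concentrator. Pool only fractions with both subunits intact, step-elute from a small heparin or Q column, and snap-freeze in 10% glycerol with at least 200 mM NaCl. Try this on one liter before scaling up.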